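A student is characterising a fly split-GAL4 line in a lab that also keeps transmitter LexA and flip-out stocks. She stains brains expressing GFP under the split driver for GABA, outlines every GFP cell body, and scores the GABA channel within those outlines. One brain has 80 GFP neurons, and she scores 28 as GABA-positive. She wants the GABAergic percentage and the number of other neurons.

1. What would most people try first? They would divide 28 by 80 for the fraction and subtract for the remainder.

2. When does that mislead, and does it here? It can mislead when the smaller count comes from another genotype, such as a flip-out intersection, which may label cells outside the parent pattern. She scored GABA inside GFP outlines in one brain, so all 28 belong to the 80.

3. What should she report? This brain has 35% GABA-positive neurons and 52 GABA-negative neurons. She should repeat the calculation per brain and summarise across animals.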